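When a detector responds to several forms of a substance, its reading overstates any one of them. The blood protein ANGPTL3 blocks a lipase when three chains join, yet ordinary antibody tests also register its inactive single chains. Measuring the active pool takes a test selective for joined chains.

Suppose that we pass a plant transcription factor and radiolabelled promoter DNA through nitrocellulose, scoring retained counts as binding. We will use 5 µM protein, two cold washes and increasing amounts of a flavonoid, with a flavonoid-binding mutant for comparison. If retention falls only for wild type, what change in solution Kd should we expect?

Retention is an indiscriminate signal, so anything else that is trapped swells the apparent amount of target.

| Antibody test | Filter assay |
|---|---|
| Total signal | Retained counts |
| Active assemblies | Soluble promoter complexes |
| Inactive chains | Any protein-DNA aggregates |

Here the extra material may itself respond to treatment. If the flavonoid prevents aggregation, Kd will change less than the filters suggest, and perhaps hardly at all. Whether it does so needs testing.

Falling retention alone cannot establish release, even with an unresponsive mutant, because solubilization also depends on ligand binding. Count samples before and after centrifugation, with and without flavonoid, to separate insoluble from soluble DNA. If much pellets, reduce protein or adjust salt. Then measure Kd in cleared solution, and require a shift clearly greater than replicate uncertainty and that produced by a nonbinding analogue.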